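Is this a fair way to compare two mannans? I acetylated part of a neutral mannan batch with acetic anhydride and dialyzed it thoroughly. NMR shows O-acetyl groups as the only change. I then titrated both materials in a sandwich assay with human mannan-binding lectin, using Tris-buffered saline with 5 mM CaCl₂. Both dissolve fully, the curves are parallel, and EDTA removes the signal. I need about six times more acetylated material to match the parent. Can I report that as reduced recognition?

Yes, you can report it from the buffer you used.

The time to distrust a single calcium level is when the modification adds carboxylates, as TEMPO oxidation does. With this lectin, 5 mM calcium can exaggerate a carboxylated mannan's disadvantage, and 30 mM or more can restore part of its signal. Such a pair needs to be compared across a calcium series. Your only change is O-acetylation, which adds no charge. Both polymers are neutral, so that reason for extra buffers does not apply.

Subtract the blanks, choose a signal in the unsaturated part of both curves, and divide the acetylated concentration giving that signal by the parent concentration giving it. Since the curves are parallel, the ratio should hardly depend on the signal you pick. Repeat with independent dilutions to get an uncertainty, and state the buffer and degree of acetylation.

Describe the result as roughly sixfold lower potency in this assay. A sandwich signal combines capture and detection, so the ratio does not measure affinity per mannose residue.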